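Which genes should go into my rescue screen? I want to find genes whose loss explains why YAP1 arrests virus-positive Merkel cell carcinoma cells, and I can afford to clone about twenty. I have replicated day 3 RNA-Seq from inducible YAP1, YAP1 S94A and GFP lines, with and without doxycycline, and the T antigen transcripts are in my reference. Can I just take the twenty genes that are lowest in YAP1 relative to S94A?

Compare YAP1 and S94A separately with GFP before you rank anything. The mutant can raise T antigen while wild-type lowers it, and other transcripts could behave similarly. Your ranking would reward those increases, so you might clone a gene that wild-type YAP1 never lowered.

1. Check that CCN1 rises only with wild-type. This confirms the TEAD-binding defect, although it says nothing about the mutant's other activities.

2. For every gene and line, estimate L = log2(induced/uninduced). Use a line-by-doxycycline interaction in your count model to obtain W = L(YAP1) − L(GFP) and M = L(S94A) − L(GFP), with two-sided tests. Your proposed contrast amounts to W − M. A hypothetical gene with W = 0 and M = 2 would look fourfold repressed despite needing no rescue.

3. Call hits for each construct, for example at a twofold change and adjusted P ≤ 0.05. Expect T antigen to fall by only about half, so inspect it even if it narrowly misses.

4. Drop a repressed gene only if S94A also lowers it, which suggests TEAD independence or overexpression stress. Keep those that S94A raises. Removing every shared hit regardless of direction can discard real targets.

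5. Rank the remaining genes by W, most negative first. Confirm the protein decreases around day 6.

6. Restore each candidate from a constitutive promoter and verify by western blot that its level holds after induction. Measure viability and EdU incorporation around day 6, dissociating the clumps enzymatically. Include large T, with an RB1-binding-defective version as its control. Expect large T to give partial rescue that requires RB1 binding, while clumping persists.

The mutant's effect on T antigen is unexplained and rests on very few cell lines, so let your own M values tell you its size. Also, passing this filter does not show that TEAD represses a gene directly.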